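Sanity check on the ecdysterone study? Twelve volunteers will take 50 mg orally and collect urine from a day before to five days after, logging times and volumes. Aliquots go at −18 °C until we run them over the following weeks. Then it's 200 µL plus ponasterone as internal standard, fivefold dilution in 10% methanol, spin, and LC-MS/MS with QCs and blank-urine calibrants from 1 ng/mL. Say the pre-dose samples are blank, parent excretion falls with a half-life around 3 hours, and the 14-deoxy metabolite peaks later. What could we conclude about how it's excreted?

Let's put the timescales side by side. Five days is forty parent half-lives, so collection comfortably covers that phase. Voids every few hours can resolve a roughly three-hour half-life, provided we plot amount excreted per hour against interval midpoints.

Could storage loss fool us? Ecdysterone is a fairly stable steroid, and hours at room temperature or weeks at −18 °C should cost little. A uniform 20% loss would lower recovery without changing the slope. To manufacture this decline, losses would have to grow about sixteenfold across samples collected twelve hours apart, which is implausible. Conversion in the tube is also a poor explanation for the metabolite, since it should be greatest in the early, parent-rich samples.

Now the amounts. If roughly 1–10% of the dose reaches a litre of urine, we have 0.5–5 µg/mL, or 100–1,000 ng/mL after dilution. Early samples could exceed the calibration range and flatten the peak, but ordinary dilution and reinjection handles that. Starting there, we have about nine to twelve halvings before reaching 1 ng/mL, which is ample for a slope.

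So we can conclude that ecdysterone is absorbed and partly excreted unchanged in urine, with an apparent half-life near three hours and that phase largely finished within a day. The 14-deoxy metabolite appears later and may extend detection. Its delay fits formation by gut bacteria, though timing alone cannot establish that. Concentration times volume, summed over collections, gives urinary recovery of the measured forms, leaving faecal excretion and total absorption undetermined.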